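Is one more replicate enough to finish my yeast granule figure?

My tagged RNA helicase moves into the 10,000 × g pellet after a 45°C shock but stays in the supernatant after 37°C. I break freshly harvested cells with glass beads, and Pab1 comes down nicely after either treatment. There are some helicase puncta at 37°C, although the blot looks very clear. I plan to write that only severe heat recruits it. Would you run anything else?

Yes, run crosslinked samples. Mild-heat foci can lose your helicase during lysis even while Pab1 pellets, so poorer stability can pass for absent recruitment.

Split each culture right after stress, including an unstressed control. Process half natively. Give the rest 1% formaldehyde for 1 hour on ice, quench with 0.1 M glycine, wash and fractionate. Heat in sample buffer for 20 minutes at 95°C.

Enrichment over fixed unstressed cells, with Pyk1 still soluble, would suggest a labile association. This remedy has had little testing, so compare it with your puncta counts.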